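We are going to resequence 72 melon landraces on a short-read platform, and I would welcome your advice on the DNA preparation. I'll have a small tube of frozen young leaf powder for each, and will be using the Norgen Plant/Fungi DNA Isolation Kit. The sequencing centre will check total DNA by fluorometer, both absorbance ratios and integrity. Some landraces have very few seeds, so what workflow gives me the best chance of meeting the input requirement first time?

Most people would begin with the standard 65°C lysis, reasoning that warmth helps break down tissue and keeps CTAB in solution. For young melon leaves in this kit, that choice lowers recovery. Room temperature gives about one and a half times as much DNA, which could decide whether a scarce landrace meets the requirement. Watermelon and tomato respond to a similar degree, and squash gives about triple.

Here is how I would run it.

1. Keep each powder frozen while weighing your normal input, and save any remainder.
2. Add the usual lysis reagents and mix thoroughly.
3. Incubate for 10 minutes at about 25°C. This is the only departure from the instructions, so mark it clearly for anyone helping you.
4. Finish the protocol unchanged, using the same elution volume for every landrace.
5. Multiply the fluorometric concentration by the recovered volume, and compare that total with the centre's minimum.
6. Read the absorbance ratios. Melon's A260/A230 is generally higher without heating, while A260/A280 does not detectably change. The higher concentration can itself improve A260/A230, so that reading alone won't show that you removed more contaminants.
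7. Run the integrity gel. The cooler incubation adds no degradation that you would see there.

Make sure you have enough Norgen columns for the whole set, because the advice is tied to the kit. If you had to finish with Qiagen DNeasy, you should return to 65°C. What little is known for that kit points to no benefit in watermelon and a possible loss in squash. Likewise, older replacement leaves may not behave like young ones, so compare the two temperatures on equal halves of six to ten powders before extracting those unheated.

Your present material needs no such preliminary work. Lyse all 72 samples at room temperature.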